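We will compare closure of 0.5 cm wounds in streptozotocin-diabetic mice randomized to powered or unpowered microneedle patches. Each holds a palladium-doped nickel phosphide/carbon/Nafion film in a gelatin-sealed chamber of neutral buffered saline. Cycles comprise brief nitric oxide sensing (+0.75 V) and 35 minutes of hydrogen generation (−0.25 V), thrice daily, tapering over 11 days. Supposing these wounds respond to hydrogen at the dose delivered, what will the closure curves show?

When powered, the catalyst film reduces water to hydrogen, which diffuses through the microneedles into the wound. Unpowered patches provide the same needles, materials and moist covering, so those effects are shared by both groups.

Power could in principle aid healing through electrical stimulation, but that would require sustained current through tissue. Here the generating current passes through the chamber's saline, where buffering also limits pH shifts, and sensing is brief and draws very little current. Neither is likely to move the curves appreciably.

Given that the wounds respond to this dose, the powered group will close faster. Plotted as a percentage of starting area, both curves will begin at 100%, separate over the first several days, and probably differ most in the middle to later part of treatment, while the diabetic controls lag. They will converge again as the controls eventually heal. We will compare the whole time course and the time to closure, with the mouse as the unit, and read the gap as the benefit of hydrogen treatment.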